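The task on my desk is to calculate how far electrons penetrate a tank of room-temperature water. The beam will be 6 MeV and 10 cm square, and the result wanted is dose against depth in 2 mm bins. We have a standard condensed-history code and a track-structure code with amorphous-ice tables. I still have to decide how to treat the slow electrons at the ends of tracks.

Tables from one phase, offered for another, give me pause, because their errors can accumulate over many collisions. Ice elastic values can let slow electrons wander too far in the liquid, especially below 20 eV. That effect is unexplained and not found by everyone, so nanometre work calls for liquid mean free paths and angular data, checked against photoinjection and radiolysis.

My bins, though, are millimetres wide. Dose on that scale is carried by fast electrons, for which standard stopping powers and multiple-scattering theory work well. Even a 10 keV electron travels only a few micrometres. I'll use the condensed-history code with an ordinary 10 keV cutoff and deposit the remaining energy locally.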